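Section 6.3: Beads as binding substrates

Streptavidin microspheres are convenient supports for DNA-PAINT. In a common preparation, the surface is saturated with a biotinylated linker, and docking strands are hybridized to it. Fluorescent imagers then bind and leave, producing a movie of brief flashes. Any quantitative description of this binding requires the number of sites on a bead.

Most people first consult the stated capacity, about 3 × 10⁵ oligos for a 1 μm bead. Yet imagers may find only a few hundred sites, a thousandfold fewer. This gap is known from one product and is not universal, so each preparation needs measuring. Image the whole bead and tally its separate binding events, E. Simulate the kinetics for a series of site numbers and take the one that reproduces E. The answer is approximately E/(k_on × c × t), for imager concentration c and duration t, and is conditional on the assumed on-rate.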